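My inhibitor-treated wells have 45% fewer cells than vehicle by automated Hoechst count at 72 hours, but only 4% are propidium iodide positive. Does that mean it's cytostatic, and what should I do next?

It suggests a cytostatic effect but doesn't prove it. Propidium iodide only shows cells with leaky membranes at that moment, so it misses early apoptosis and cells that have already detached or disintegrated. A 45% deficit is also less than one lost doubling, so if your controls double daily, modestly slower growth would explain it.

Check the count against brightfield or calcein-AM images too. An occasional compound, such as high-dose FDI-6, leaves cells without a Hoechst-visible nucleus, and a dead-cell dye may also miss them. If you see this, count cell bodies and report the fractions with absent or fragmented nuclei. The DNA may still be there, so check with another DNA dye after fixation.

Repeat with counts at 0, 24, 48 and 72 hours, using parallel plates because prolonged Hoechst exposure affects growth. Include triplicates of several concentrations, matched vehicle and a killing control such as 1 µM staurosporine. Add Hoechst, propidium iodide and a caspase-3/7 dye directly to the medium without washing, and keep vehicle wells below about 80% confluence.

Counts that rise slowly with little death mean slowed growth, while a plateau with little death means arrest. A fall below the starting count, confirmed by counting cell bodies, or an early wave of caspase signal, means killing. Annexin V on pooled floating and attached cells is a good alternative.

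If death stays low, give a 10 µM EdU pulse for one to two hours after a day of treatment and combine it with DNA content to see where cells accumulate. Then wash out the inhibitor and replate equal numbers of live cells for 10 to 14 days. Colony formation will tell you whether the effect is reversible.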